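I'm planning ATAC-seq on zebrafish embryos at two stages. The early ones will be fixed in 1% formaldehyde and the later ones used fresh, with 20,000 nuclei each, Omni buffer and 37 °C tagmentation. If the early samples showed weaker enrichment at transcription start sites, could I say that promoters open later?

You'd be passing two different preparations through a step tailored to one, which tends to penalise the other. Transcript assemblers show this: light read trimming suits some but makes another miss genes, probably through leftover errors. Your fixed nuclei may be that disadvantaged assembler, so handling could masquerade as development.

In human lymphoblastoid nuclei, 55 °C raises this enrichment about 1.5-fold if they're fixed and lowers it if they're native, without closing the gap. I only suspect the same in fish. Fix both stages, and try 37 °C and 55 °C for 30 minutes on split samples. Check enrichment, mitochondrial reads and enhancer coverage, since heat may worsen the last two. Then use one temperature for both stages.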